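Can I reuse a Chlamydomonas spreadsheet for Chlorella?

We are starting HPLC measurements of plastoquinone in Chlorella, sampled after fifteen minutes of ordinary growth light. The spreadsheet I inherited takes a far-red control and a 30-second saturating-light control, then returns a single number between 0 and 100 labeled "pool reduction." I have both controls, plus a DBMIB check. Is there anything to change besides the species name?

Change the output, and remove anything that forces it to stop at 100. Even in Chlamydomonas, several minutes of moderate light can reduce more plastoquinone than a brief saturating exposure, roughly two-thirds of the total against half. The likely cause is exchange with storage pools, although that remains an inference. A matching DBMIB control only supports saturation of the quickly accessible portion.

Your first column should be F, the reduced share of all plastoquinone. Split each extract, reduce one aliquot with 5 mM NaBH₄, and divide the untreated plastoquinol peak by the treated peak. List both control values and the light spectrum, intensity and duration beside it. Then calculate 100 × (F − F_ox)/(F_red − F_ox), labeled as an index that may exceed 100%.

Don't assume Chlorella overshoots in the same way. Establish its own references, then sample from 30 seconds through fifteen minutes, measuring total plastoquinone per cell too. If F passes the bright control while the total holds steady, that suggests recruitment of existing plastoquinone. A rising total points to synthesis.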